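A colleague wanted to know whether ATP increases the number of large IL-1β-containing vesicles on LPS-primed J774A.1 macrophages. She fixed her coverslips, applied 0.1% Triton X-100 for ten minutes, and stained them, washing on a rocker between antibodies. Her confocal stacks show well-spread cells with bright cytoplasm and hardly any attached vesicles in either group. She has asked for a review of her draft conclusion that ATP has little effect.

These images cannot support that conclusion, because the staining may have removed the vesicles. They remain delicate after fixation, probably because paraformaldehyde fixes lipids poorly. As little as 0.01% SDS with 0.004% Triton can detach them while leaving the cells in place, and she used 25 times that much Triton. She should repeat the experiment as follows, treating both groups identically.

1. Fix fresh cultures in 4% paraformaldehyde in PBS for 45 minutes at 37 °C and rinse gently.
2. Count vesicles per cell in transmitted light.
3. Combine 150 µL of 0.1% SDS, 60 µL of 0.1% Triton and 9.79 mL of PBS, giving 0.0015% SDS and 0.0006% Triton.
4. Apply this for 8 minutes at room temperature. Wash once with PBS, without rocking or pipetting onto the cells.
5. Block in 5% serum, then give the primary and secondary antibodies an hour each. Leave detergent out of these solutions and all later washes.
6. Acquire confocal z-stacks and count vesicles above 0.5 µm, rejecting bodies with DAPI-positive nuclear fragments.
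7. Repeat the transmitted-light count and divide it by the first to estimate retention.

Even this procedure can cost about half the vesicles, so she should present stained counts as lower bounds. She should also give the fraction of cells bearing vesicles, because cells do not secrete in step.

If the signal is faint, she can raise the detergents slightly, stopping once internal staining exceeds no-detergent and isotype controls. There is little room, since the detaching mixture is only about sevenfold stronger. If vesicles remain scarce, she can look for surface pits by scanning electron microscopy, alongside a deliberately stripped coverslip.

The evidence for these concentrations is limited, and antibody may not enter every vesicle, so her own retention and staining checks matter.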